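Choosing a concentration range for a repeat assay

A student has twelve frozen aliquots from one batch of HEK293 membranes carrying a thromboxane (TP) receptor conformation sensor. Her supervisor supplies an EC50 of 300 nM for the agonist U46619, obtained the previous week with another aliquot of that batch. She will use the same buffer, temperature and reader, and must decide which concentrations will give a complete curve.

A reference EC50 can mislead when it comes from intact cells, because prostanoid receptors may need 10 to 30 times more agonist in membranes. Findings differ among laboratories, so check any such transfer by running both preparations together.

Here the reference already comes from the same membranes and includes any affinity lost on disruption. The student should therefore centre her series on 300 nM as usual. Nine half-log points from 3 nM to 30 µM, with a vehicle control, should define both plateaus for fitting.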